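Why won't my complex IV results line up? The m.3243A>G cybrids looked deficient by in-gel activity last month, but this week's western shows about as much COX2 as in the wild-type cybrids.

Both results may be right, because the in-gel stain measures the activity of assembled complex IV, whereas the western measures the amount of one subunit. In m.3243A>G cells, faulty translation can impair assembly or activity while leaving COX2 fairly well preserved. That is my best bet, but the month between experiments leaves room for other explanations.

The first is a shift in heteroplasmy. The threshold is steep, with defects generally appearing at around 85 to 90% mutant load or above, so a modest fall or a different thawed vial can restore complex IV. Measure the load by pyrosequencing, digital PCR or PCR-RFLP, using material from both dates if you have it. If it has dropped, thaw an early vial or reclone.

The second is a saturated western, which can easily hide a twofold difference. Run 10 µg of mutant lysate beside 2.5, 5 and 10 µg of wild type, without boiling, and normalise to SDHA. Probe for COX1 and NDUFB8 too, as complex I is often more affected by this variant.

The third is a misleading activity gel, since uneven loading or solubilisation can mimic a deficiency. Repeat it with equal mitochondrial protein, around 30 to 50 µg, at the same detergent-to-protein ratio, with complex II as a control.

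The quickest way to settle this is to split one harvest of each line for heteroplasmy, the western and duplicate blue native lanes, one stained for activity and one blotted for complex IV. Normal COX2 with less assembled complex points to an assembly or stability defect, while normal assembly with weak staining suggests a catalytic one. If everything is normal, either the cells have drifted or the first gel misled you, and the mutant load should tell you which.

If it remains borderline, measure cytochrome c oxidation spectrophotometrically against citrate synthase. From now on, freeze a DNA pellet at every harvest so that each result has its own heteroplasmy value.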